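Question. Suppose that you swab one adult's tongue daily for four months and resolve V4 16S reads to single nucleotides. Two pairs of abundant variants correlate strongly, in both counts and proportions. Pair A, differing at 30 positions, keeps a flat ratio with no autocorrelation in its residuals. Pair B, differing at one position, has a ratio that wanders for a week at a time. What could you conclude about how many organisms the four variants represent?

Model answer. Correlation produced by sequencing depth or normalization is the obvious concern, but it is unlikely when counts and proportions agree.

The harder problem is that physical identity is being inferred from behaviour over time. Separate things can move in step when the same conditions govern them, while things packaged together can drift apart if the packages vary in composition.

Pair A could therefore be two bacteria that share a microhabitat, and its divergence, far above the 1% or less usual among gene copies, favours two organisms. Pair B could share cells, with coexisting strains perhaps carrying the variants in different proportions. Merging A would then lose an organism and hide an association, while splitting B would invent one of each.

The time series thus gives no count. A flat, memoryless ratio does not establish a shared cell, and autocorrelation does not exclude one. Classify all four sequences against a curated oral reference, and search them against whole genomes of the assigned taxa and close relatives. Keep A separate if each variant matches its own taxon closely and the other's genomes poorly. Merge B if both match exactly at separate loci in one genome, noting that several strains may contribute. If no genome holds both, leave B unresolved and report the count both ways.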